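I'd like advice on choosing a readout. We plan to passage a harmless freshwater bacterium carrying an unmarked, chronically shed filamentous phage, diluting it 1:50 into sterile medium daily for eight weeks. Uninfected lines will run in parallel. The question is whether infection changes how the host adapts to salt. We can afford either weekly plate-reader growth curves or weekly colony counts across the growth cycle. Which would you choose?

Choose growth curves, provided the cells don't clump, since they give rates with less labour. Spend the time saved on measuring the phage, because neither readout shows that your infected lines are still infected.

In E. coli, M13 can be lost from most populations transferred without fresh hosts, and the bacteria go on evolving faster growth regardless. Your pair may or may not behave that way. If it does, you could conclude that infection has no effect on salt adaptation after comparing two phage-free groups.

1. Establish a spot assay before starting. Put 2 µl of cell-free filtrate on a 0.7% agar overlay containing 200 µl of uninfected ancestor, in a medium that suits your species. Confirm that the starting phage shows clearly.
2. On day zero and weekly afterwards, freeze every population and spot a dilution series of its filtrate. Include uninfected lines to catch contamination.
3. Check blank spots by PCR for a phage gene.
4. While titres stay near their starting values, leave the protocol alone.
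5. If they decline, isolate colonies, identify PCR-negative ones and expose those to the original phage.
6. If they can be infected, revive phage-positive stock and run it with and without uninfected ancestor, added at about 1% of the transferred cells each day. This is enough for M13, but your titres must show whether it is enough here. Give matching controls the same addition, since it brings gene flow from cells unadapted to salt, as well as horizontal transmission.
7. If they resist infection, consider putting a selectable marker on the phage. Added hosts might sustain it while the salt-adapting majority remains uninfected.
8. Finally, test retained phage on the ancestor and on its co-resident hosts, whose growth can conceal harm to the ancestor.

Start with your planned dilutions, weekly growth curves and weekly titres.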